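How much can I trust the job description of a drug? Bafilomycin is used to stop lysosomes digesting proteins, but the pump it inhibits also acidifies the Golgi. With long treatment, a protein bound for lysosomes can pile up in the Golgi, probably because its exit stalls, so its normal delivery is underestimated.

Streptomycin is given to leaves to stop chloroplast protein synthesis. It also slows the removal of a protective pigment, zeaxanthin, although the enzyme responsible is made elsewhere. The route seems indirect, possibly a response to blocked photosystem repair.

The mechanisms differ, but each readout includes a process that nobody meant to disturb.

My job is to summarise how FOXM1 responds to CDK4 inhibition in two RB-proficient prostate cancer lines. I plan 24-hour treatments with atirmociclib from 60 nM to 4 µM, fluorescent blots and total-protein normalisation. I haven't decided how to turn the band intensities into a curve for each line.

CDK4 is my intended block, and passage through the later cycle is my Golgi exit or pigment removal. If that stalls too, I'll be harvesting FOXM1-rich G2/M cells. A falling sigmoid would average them into its plateau and understate the deepest suppression.

I should allow for a trough followed by partial recovery, which atirmociclib can produce at a few micromolar, probably by inhibiting other CDKs. I'll compare my doses with its constants across the family, especially CDK1 and CDK2, then plot replicate twofold dilutions without forcing a monotonic fit. Matching wells will supply DNA histograms and cell counts, and an RB-deficient line will get the same series. Doses that raise G2/M or substantially inhibit that line won't be labelled as CDK4 effects alone.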